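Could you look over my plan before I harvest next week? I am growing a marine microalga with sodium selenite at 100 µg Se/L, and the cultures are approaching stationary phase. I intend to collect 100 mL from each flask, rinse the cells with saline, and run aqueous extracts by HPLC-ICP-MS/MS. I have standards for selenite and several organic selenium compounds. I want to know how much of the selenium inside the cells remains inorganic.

Wash the cells three times by centrifugation, with 25 mM phosphate in every wash. Saline dilutes trapped medium but can leave selenite bound to cell surfaces, which then enters your extract and is counted as intracellular. Phosphate removes more of it, probably by competing for binding sites, while largely sparing organic selenium.

Very little carryover is needed to mislead you. Just 10 µL of your medium holds 1 ng of selenium, and the cells in a sample may hold only tens to a few hundred nanograms.

1. Make 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and put it on ice. Leave out calcium and magnesium, which can precipitate phosphate.
2. Harvest at 5,700 × g for 20 minutes at 4 °C. Avoid glass-fiber filters, which can leave several times more selenite even with phosphate washing.
3. Resuspend the pellet in cold wash in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and remove the supernatant.
4. After three washes in total, freeze the pellet immediately in liquid nitrogen.

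These settings are workable, but they have not been optimized and the evidence covers few species. Before the main harvest, split a pooled culture among one, two and three washes, with and without phosphate. Measure selenite and organic peaks per cell in the extracts, checking selenite by standard addition. A clean final saline rinse cannot settle the matter, because bound selenite may never enter it.

Look for selenite to level off while the organic peaks stay steady. If it keeps dropping, try a fourth wash. If organic peaks drop too, suspect leakage or lost cells and adjust salinity or spin force. Report what remains as putative, wash-resistant selenite, since neither its identity nor its location is proven.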